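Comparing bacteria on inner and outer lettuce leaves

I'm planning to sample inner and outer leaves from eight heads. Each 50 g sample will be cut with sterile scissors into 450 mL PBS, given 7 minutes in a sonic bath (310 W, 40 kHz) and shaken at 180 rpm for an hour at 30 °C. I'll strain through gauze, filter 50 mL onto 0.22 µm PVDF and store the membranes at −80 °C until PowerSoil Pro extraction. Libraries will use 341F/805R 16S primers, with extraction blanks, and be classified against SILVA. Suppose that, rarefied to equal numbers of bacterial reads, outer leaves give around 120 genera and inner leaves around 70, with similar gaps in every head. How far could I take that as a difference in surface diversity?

Sonication and shaking dislodge cells from leaf surfaces while leaving most plant tissue intact. The cut edges will leak some chloroplasts and mitochondria, which the membrane catches and 341F/805R can amplify. Could those sequences make the inner leaves look poorer? They could take a larger share of reads where bacteria are sparse, but SILVA identifies them, so they are readily removed. Their cost is sequencing depth, and you are comparing equal numbers of bacterial reads. To create this gap, they would have to leave inner leaves more shallowly sampled, which your rarefaction has already dealt with.

You can therefore take the result as good evidence that the outer leaves carry a richer surface community, with about 50 more genera, or 1.7 times as many, detectable at that depth. Both leaf types get the same washing and extraction, and your blanks will identify reagent taxa. The direction also makes sense, because outer leaves are older and more exposed to soil, water and air.

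Analyse the data as eight pairs, with the head as the replicate. Eight differences in the same direction give a two-sided sign-test p of about 0.008. Report the mean paired difference, its confidence interval and the rarefaction depth. The claim you can make is higher genus richness among bacteria washed from the outer leaves of this lettuce, with 120 and 70 being counts at that depth rather than complete inventories.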